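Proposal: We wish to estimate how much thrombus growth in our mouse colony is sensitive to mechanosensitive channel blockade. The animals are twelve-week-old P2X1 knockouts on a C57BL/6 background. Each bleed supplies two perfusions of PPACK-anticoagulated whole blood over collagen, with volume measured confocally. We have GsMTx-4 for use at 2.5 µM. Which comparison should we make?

Review: Variation between animals need not worry you, since two perfusions let each mouse be its own control. More interesting is the reliance on one blocker, which inflates its target's share whenever it also inhibits something else that drives the outcome. In human blood, 2.5 µM GsMTx-4 can do just that: it trims P2X1 calcium responses by about 40%, and P2X1 supports thrombus growth. There one compares NF449 plus GsMTx-4 against 1 µM NF449 alone.

That error requires a P2X1 channel to inhibit, and your mice have none. An NF449 arm would serve no purpose. Split each bleed between GsMTx-4 and matched vehicle, calculate 100 × (1 − treated/vehicle) per mouse, and report the GsMTx-4-sensitive fraction for this strain.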